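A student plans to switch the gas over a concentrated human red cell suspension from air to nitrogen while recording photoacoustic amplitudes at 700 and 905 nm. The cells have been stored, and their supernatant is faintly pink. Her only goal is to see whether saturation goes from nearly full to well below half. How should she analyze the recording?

Question 1. When does lysate complicate a photoacoustic reading?

Answer. It matters when absolute amplitude is used to measure total hemoglobin or lysis. Exchanging part of a concentrated suspension for spun lysate reduces apparent total hemoglobin by about the fraction exchanged. Centrifuging might remove hemoglobin, so either use in hemolysed blood calls for a prior test with unspun lysate at confirmed equal hemoglobin.

Question 2. Does that affect her goal?

Answer. No. She wants only a large saturation change in mildly lysed blood. Saturation depends on the ratio between the wavelengths, and a loss shared by both largely cancels, whatever produces it. Estimated saturation changes little even when spun lysate clearly lowers the amplitudes.

Question 3. What should she calculate?

Answer. She should normalize both amplitudes to fluence and gain. At each time point, she solves A = k(εoxy × Coxy + εdeoxy × Cdeoxy) at the two wavelengths, using tabulated absorption coefficients, ε. Saturation is Coxy/(Coxy + Cdeoxy), so the common scale factor k drops out. She should plot this against time and go ahead as planned.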